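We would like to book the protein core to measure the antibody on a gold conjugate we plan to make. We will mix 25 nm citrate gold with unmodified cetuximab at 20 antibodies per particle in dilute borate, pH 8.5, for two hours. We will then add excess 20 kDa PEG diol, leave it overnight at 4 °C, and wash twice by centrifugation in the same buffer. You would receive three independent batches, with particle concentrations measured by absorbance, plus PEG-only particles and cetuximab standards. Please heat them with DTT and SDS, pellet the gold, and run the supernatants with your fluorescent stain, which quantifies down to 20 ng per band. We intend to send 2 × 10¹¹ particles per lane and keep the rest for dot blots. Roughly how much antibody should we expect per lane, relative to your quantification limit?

At 20 antibodies per particle, your 2 × 10¹¹ particles can carry at most 4 × 10¹² molecules, or about 6.6 pmol. At roughly 150 kDa, that is 1 µg of cetuximab. DTT separates the chains, so I would see at most about 670 ng in the heavy band and 330 ng in the light band.

How much stays bound depends first on space. A 25 nm sphere has about 2,000 square nanometres of surface, giving each antibody about 100, which is close to a full layer. Dilute buffer near cetuximab's isoelectric point should favour adsorption, though I would not assume that all of it binds. The overnight PEG step would worry me if the polymer carried a thiol (though results differ between labs on whether PEG-thiol strips adsorbed antibody), but PEG diol binds gold weakly and is unlikely to displace much antibody held by multiple contacts. Particles lost during washing do not lower the estimate, provided your absorbance count refers to the washed material.

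My stain will see only protein that leaves the gold, so anything remaining in the pellet will look like antibody that never bound. Hot SDS disrupts adsorption, and excess DTT competes with protein sulfur for the surface. I therefore expect substantial release, although it may be incomplete. Pelleting also removes the gold that could quench fluorescence.

In the other direction, free antibody would give the same bands as bound antibody. If each wash leaves a twentieth of the liquid, however, two washes leave only a few nanograms even if nothing bound. Residual PEG could distort a lane or add background, but most will wash away, and your PEG-only particles will show any staining it causes. Reduced cetuximab standards account for differences in staining between the chains.

Allowing for incomplete binding and release, I would expect roughly 300 to 800 ng per lane. That puts the heavy band at about 10 to 25 times our limit and the light band at about 5 to 13 times. The range is a judgement, but I am fairly confident of the margin, since even 10 percent overall recovery would leave both bands above 20 ng. Your planned amount should be ample, so go ahead and book.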